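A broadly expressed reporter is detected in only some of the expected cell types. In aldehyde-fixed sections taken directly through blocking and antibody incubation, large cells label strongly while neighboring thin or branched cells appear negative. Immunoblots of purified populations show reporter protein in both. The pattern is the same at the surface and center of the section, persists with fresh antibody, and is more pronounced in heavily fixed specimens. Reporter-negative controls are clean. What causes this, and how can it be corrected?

The likeliest cause is epitope masking by aldehyde cross-linking. Thin cells hold little reporter per profile, so they fall below detection while large cells remain visible. Worsening with fixation supports this, and uniformity with depth argues against poor penetration.

Add antigen retrieval before blocking. On adjacent sections, compare no retrieval, 10 mM citrate at pH 6, and Tris-EDTA at pH 9, for 15 to 20 minutes at 95°C (30 minutes at 80°C if free-floating). For GFP in free-floating brain sections, start with 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes. Include 0.2% Triton X-100, a cell-type marker and identically treated reporter-negative controls. Heat can reduce or destroy native reporter fluorescence, so rely on the antibody. Keep retrieval if more thin cells label while controls stay blank.

If recovery is incomplete, try a polyclonal antibody or tyramide amplification. For new specimens, limit 4% paraformaldehyde to about 2 to 6 hours for small pieces, or overnight at 4°C for larger ones.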